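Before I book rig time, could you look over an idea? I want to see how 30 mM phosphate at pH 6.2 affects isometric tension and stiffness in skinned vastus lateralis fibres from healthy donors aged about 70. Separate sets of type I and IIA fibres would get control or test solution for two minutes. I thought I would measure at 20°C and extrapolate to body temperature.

Measure directly at 37°C, because the effects of phosphate and acid depend on temperature. With the complete procedure below, both types hold up for about three minutes of maximal isometric activation, including in your test conditions.

For controls, use 20 mM BES, 5 mM each of phosphate, EGTA and ATP, 15 mM creatine phosphate, creatine kinase, and 1 mM each of dithiothreitol and free magnesium (pCa 4.5, pH 7.0, ionic strength 175 mEq). Change phosphate and pH for the test solution, matching the rest.

Glutaraldehyde-fix two points 1–2 mm apart, clip there and set sarcomeres to 2.65 µm. Give a first activation at 15°C after 30 seconds of pre-activation (0.5 mM EGTA, pCa 8). Relax, reset length, reach 37°C over 1–2 minutes and re-zero. Pre-activate, activate, read the plateau and run three 40-second sweeps at 3–200 Hz and 0.05% of length.

Exclude poor fits and fibres losing over 10% of their initial tension in that solution. Book enough time at 37°C to replace roughly one fibre in twenty.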